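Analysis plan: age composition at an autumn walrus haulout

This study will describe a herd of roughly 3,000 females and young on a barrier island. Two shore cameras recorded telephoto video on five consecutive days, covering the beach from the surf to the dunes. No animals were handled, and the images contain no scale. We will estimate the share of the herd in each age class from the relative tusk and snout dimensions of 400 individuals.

The usual first choice would be to measure one clear image per walrus. We will not rely on this, because a tusk tilted out of the image plane is shortened by the cosine of that angle. Modest tilt easily passes inspection in an isolated picture, shifting estimated ages downward.

**Sampling.** Individuals will be chosen randomly from surf to dunes, because dependent young become concentrated at the water's edge, especially after the first day.

**Frame choice.** This stage will receive the most effort. The scorer will review 40 seconds on each side of the selection frame and retain the view with the tusk most nearly at right angles to the line of sight. An acceptable first image will never end the search.

**Classification.** Calves and yearlings will be distinguished by body size. For other animals, tusk length will be divided by snout width (frontal) or depth (lateral) and compared with these lower limits for females.

| Age in years | Width ratio | Depth ratio |
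|---|---|---|
| 2 | 0.10 | 0.09 |
| 3 | 0.27 | 0.36 |
| 4–5 | 0.45 | 0.66 |
| 6–9 | 0.65 | 1.05 |
| 10–15 | 0.94 | 1.59 |
| Over 15 | 1.27 | 2.13 |

**Unmeasurable animals.** These will be retained and, where possible, judged visually as 0–2, 3–5 or 6+, since exclusion would undercount the youngest.

**Quality check.** A random subsample will be scored on both its first acceptable and its best frame. By initial class, we will tabulate the proportion changed and the mean signed change, bootstrapping animals for an interval. Unstable classes will be combined. Existing evidence on error rates is too limited to supply correction factors.

**Reporting.** Animals with only one usable image will be presented in the three broad groups, which are much less sensitive to frame choice. We will state that their ages probably run low, inflating 3–5-year-olds relative to adults, and will not treat a central peak as strong recruitment. Even best-frame ages remain estimates, as ratios at 4–5 and 6–9 years naturally overlap by about half.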